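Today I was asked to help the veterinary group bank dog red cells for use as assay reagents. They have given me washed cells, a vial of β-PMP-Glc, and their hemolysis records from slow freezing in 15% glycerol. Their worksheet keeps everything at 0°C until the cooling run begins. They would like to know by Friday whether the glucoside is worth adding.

If I simply follow the worksheet, I could reject something useful. With cold or omitted incubation, 110 mM of this compound can cost red cells 10–20 points of integrity relative to plain glycerol, whereas 5–10 minutes on the bench can bring a comparable gain. That window is thinly supported, and I can't assume dogs share it.

I'll make ten minutes at room temperature my starting condition, within a grid of 0, 5, 10 and 30 minutes at both temperatures. Every tube gets a glycerol-only partner and a staggered start. I'll also try 55 and 220 mM. I mustn't treat half strength as the cautious choice, since it can be worse than adding nothing.

All tubes will be nucleated at −5°C, held five minutes, taken to −50°C at 1°C/min, and moved to −80°C. After a 37°C thaw, I'll score 100 × [1 − (1 − hematocrit fraction) × supernatant hemoglobin / total hemoglobin].

Healthy unfrozen cells won't settle anything. My recommendation will rest on thawed integrity, plus methemoglobin to catch oxidation.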